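An ear biopsy from an OX40-Cre mouse contains skin cells that have undergone a gene deletion intended for activated and regulatory T cells. The line also acts in healthy epidermis and hair follicles, so disease that begins in the skin may be blamed on immunity.

Likewise, antibody against Ly6G is given to remove mouse neutrophils, but many eosinophils in allergic lungs carry Ly6G. They can vanish too, probably by direct depletion, and neutrophils receive credit for their effects. Each tool reaches more than its reputation suggests.

**Worked case**

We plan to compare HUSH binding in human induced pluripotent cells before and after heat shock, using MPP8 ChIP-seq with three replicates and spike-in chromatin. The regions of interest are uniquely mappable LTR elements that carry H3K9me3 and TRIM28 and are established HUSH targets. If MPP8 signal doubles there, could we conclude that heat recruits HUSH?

The claim concerns a complex, whereas the antibody selects a protein. Whatever else contains that protein will contribute, as epidermis and eosinophils do, and its behaviour will be attributed to the complex. Recruitment could thus be reported where none occurs.

MPP8 also binds chromatin independently of HUSH. In mouse embryonic stem cells lacking WDR82, it rises at TRIM28-bound LTR elements while HUSH declines. Whether heated human cells do likewise needs checking, and spike-ins cannot settle it.

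Profile TASOR, which defines HUSH, before and after heating. Calculate log2(heated/control) for each subunit, separately at sites with and without TRIM28. Real recruitment should raise TASOR as well. Until then, report increased MPP8 binding, with HUSH occupancy at these elements unresolved.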